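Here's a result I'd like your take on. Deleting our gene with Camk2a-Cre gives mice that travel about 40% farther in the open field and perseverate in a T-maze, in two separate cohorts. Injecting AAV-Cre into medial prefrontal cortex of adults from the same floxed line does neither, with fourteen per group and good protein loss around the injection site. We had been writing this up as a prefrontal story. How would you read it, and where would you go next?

I'd hold off on the prefrontal story. Camk2a-Cre recombines widely in the forebrain, and I see three explanations, likeliest first.

1. Another region is responsible. Striatum fits both behaviors, with hippocampus next. Stain existing brains for protein loss, then inject AAV-Cre into the affected candidates. In striatum, co-stain for ChAT, since the BAC iCre line, at least, also recombines in most cholinergic interneurons, which are easily missed among the spiny neurons.
2. Timing matters. The transgene usually deletes in juveniles or earlier, so test prefrontal injections in pups.
3. The viral deletion was too small or too brief. Compare spread with behavior in each mouse, and if coverage was partial, widen it and wait six to eight weeks.

I'd start with the staining, and test Cre-only mice if you haven't. If no single region reproduces the phenotype, restoring prefrontal expression in the knockout would test whether that region contributes to a distributed effect.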